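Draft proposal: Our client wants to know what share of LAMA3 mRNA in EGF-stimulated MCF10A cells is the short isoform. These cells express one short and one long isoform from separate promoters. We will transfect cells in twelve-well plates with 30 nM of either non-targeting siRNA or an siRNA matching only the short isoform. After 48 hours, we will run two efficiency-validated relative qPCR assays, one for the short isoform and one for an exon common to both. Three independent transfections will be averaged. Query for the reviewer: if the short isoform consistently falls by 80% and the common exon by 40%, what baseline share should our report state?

Your design treats the common exon as the sum of two pools and removes a known fraction of one. If the other stays constant, the common signal falls by the short isoform's share multiplied by its knockdown, so the share is 0.40 divided by 0.80, or one half. That subtraction is exact for independent pools, and the question is how closely your cells meet that condition.

Relative qPCR is adequate because each assay is compared with its own control and the efficiencies are validated. Incomplete transfection is already included in the measured 80%. Silencing should not spread into shared sequence either, since human cells lack the secondary siRNA amplification found in worms and plants. Lingering cleavage fragments could inflate the common signal, but they are usually cleared quickly.

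The constancy of the long isoform is less secure. Sequence specificity prevents direct cleavage, but it does not prevent a cellular response. The short isoform supplies a chain of laminin-332, which MCF10A cells deposit and use for adhesion and integrin signalling. Depleting it for 48 hours could change transcription from the long promoter, and neither the non-targeting control nor three consistent transfections would reveal that.

A modest response would matter. If the long isoform rose by 20%, your same results would mean a short share of 60%, and if it fell by 20%, they would mean about 33%. Your two assays cannot distinguish these cases, but the long transcript has unique sequence that can be measured in the cDNA you will already have.

State about 50%, conditional on the long isoform being unchanged by the knockdown. Add one validated long-specific qPCR on the same cDNA, and correct the share for any shift before reporting. Such a shift is only a risk, but until it is measured I would have moderate confidence in the figure.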